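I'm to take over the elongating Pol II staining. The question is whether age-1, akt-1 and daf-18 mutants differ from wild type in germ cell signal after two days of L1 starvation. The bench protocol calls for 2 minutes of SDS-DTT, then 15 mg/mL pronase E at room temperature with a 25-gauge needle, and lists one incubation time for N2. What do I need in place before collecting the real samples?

I can't assume the N2 time suits the mutants, even without known cuticle defects. The evidence for strain differences is just anecdote, but a spread of about 7 to 30 minutes could leave me mistaking poor permeabilization for weak transcription.

So I need a pilot with duplicate pellets of each strain, equal in age and size and at most 40 µL, on two days with the same reagents and shearing. Someone else can code the tubes. I'll look at 1–2 µL every few minutes from minute 4. When fragments and single cells start to build up, I'll add 900 µL of egg buffer per 100 µL of pronase. A control antibody must then stain internal cells in every strain.

Could normalizing spare me this? I'll subtract background and divide each germ cell by its nearest somatic neighbor, which can distinguish genotypes. Whether that removes digestion effects is an open question, so I'll compare short and long N2 digestions.

I'll book the pilot first and keep watching every tube unless all the times agree.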